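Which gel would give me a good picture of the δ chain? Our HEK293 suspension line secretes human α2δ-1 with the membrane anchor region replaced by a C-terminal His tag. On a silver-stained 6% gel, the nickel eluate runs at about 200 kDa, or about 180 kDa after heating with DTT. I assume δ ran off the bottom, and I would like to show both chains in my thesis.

Use a gradient gel, but there may be little free δ to photograph. Secreted, truncated α2δ-1 can show just that drop while remaining largely a single chain. The shift is unexplained, and its match to δ does not demonstrate cleavage.

Your tag is in the right place to find out. Transfer reduced and unreduced lanes and probe for His. If the 180 kDa band lights up, it contains protein that still has its C-terminus. Look near 25 kDa for released, tagged δ. A faint band there with a strong upper band suggests that only a minority is cut.

Then give some eluate 10 mM DTT overnight at 4 °C, desalt it, and compare it with a desalted, unreduced portion by linear MALDI-TOF in sinapinic acid. Departure of δ would remove about 11 kDa plus sugars, whereas uncleaved protein barely changes. Should the spectra contradict the blot, redo the reduction under denaturing conditions.

Meanwhile, your thesis can give both gel sizes and describe the protein as probably mostly uncleaved, awaiting confirmation.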